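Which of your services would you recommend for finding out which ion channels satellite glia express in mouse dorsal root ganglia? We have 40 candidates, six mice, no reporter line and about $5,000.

I'd use targeted qPCR on a microfluidic chip, mainly on small pools of sorted satellite glia. It suits 40 known candidates and detects scarce channel transcripts better than droplet sequencing. Add single cells only if you need to know whether channels are confined to subsets.

You can manage without a reporter. Dissociate the ganglia with collagenase and dispase or papain, remove myelin debris, and sort live, single, GLAST-positive cells, excluding CD45 and CD31. Use one mouse as a pilot to confirm that staining survives digestion and that the sorted cells express glial markers. If it doesn't work, hand-picking and identifying cells by their transcripts is a slower fallback. Use fresh cells, because satellite glia change quickly in culture.

A 48-assay panel fits your candidates plus eight controls. I'd choose Fabp7 and Kcnj10 for satellite glia, Tubb3 and Snap25 for neurons, Ncmap and Scn7a to help flag Schwann cells, Ptprc for immune cells, and one housekeeping gene. From each of the other five mice, collect three or four pools of 20 to 50 cells, and freeze a plate of single cells for later. Include whole ganglion cDNA, no-RT controls and cell-free sort buffer, and treat the mouse as your replicate.

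The main trap is neuronal carryover. Satellite glia wrap neurons tightly, and those neurons are rich in ion channels, so distrust any channel whose signal tracks Snap25.

Your budget should plausibly cover primers, sorting and a couple of chips using EvaGreen, but get a quote confirming prices and availability before using any mice. Check your candidates against published mouse ganglion single-cell atlases first, which costs nothing, and try to reserve about $1,500 for RNAscope on the best two or three hits. Fix a few ganglia from each mouse for that.

If your list is likely to grow, low-input bulk RNA sequencing of sorted glia is the better choice, as it covers every channel, though with the same carryover problem.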